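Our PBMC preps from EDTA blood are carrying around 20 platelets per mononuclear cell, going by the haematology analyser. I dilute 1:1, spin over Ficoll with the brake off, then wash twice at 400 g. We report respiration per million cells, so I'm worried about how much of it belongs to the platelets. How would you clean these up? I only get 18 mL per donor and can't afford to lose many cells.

Slow your washes, since 400 g pellets platelets too. At 20:1, they could contribute a quarter or more of your respiration.

1. Harvest the interface with minimal plasma. Keep the first wash at 400 g, because residual Ficoll hinders pelleting.
2. Wash twice at 120 to 150 g for 10 to 15 minutes, brake off, in room temperature PBS with 2 mM EDTA and 0.5% BSA.
3. Save the supernatants until you've counted, and respin at 200 g if cells are missing.

If you're still above about 5:1, try CD61 bead depletion, though it also removes platelet-coated monocytes. To correct for the remainder, measure the same donor's platelets from the plasma layer with the same protocol, then subtract their flux per platelet multiplied by the number in your PBMC chamber.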